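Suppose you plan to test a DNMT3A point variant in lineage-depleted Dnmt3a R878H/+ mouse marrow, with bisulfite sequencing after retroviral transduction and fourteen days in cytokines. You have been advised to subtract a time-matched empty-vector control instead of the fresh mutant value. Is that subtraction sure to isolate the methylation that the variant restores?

It works provided the variant does not change which cells the procedure enriches. To see why, let F be fresh mutant methylation at regions defined against fresh wild type.

After two weeks of culture, R878H/+ cells carrying empty vector are more methylated at these regions. Calling that gain D, the control reads:

E = F + D.

The variant's arm has its own background gain, D′, plus any true rescue, R:

V = F + D′ + R.

Subtracting fresh marrow leaves D′ + R, which is positive even for an inactive variant. Subtracting the control leaves:

V − E = R + (D′ − D).

The background might come from sustained endogenous DNMT3A expression or from enrichment of already more methylated cells. Under either explanation, a background shared by both arms cancels, leaving R.

So split one cell preparation among empty vector, the variant, and wild-type DNMT3A1 as a positive control. Culture them identically, sort transduced cells on the same day, score the same regions, and report V − E as the variant's rescue.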